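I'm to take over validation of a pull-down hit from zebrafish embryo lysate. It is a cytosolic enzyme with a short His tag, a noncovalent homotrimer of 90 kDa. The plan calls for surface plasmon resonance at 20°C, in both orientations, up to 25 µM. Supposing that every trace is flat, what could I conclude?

Either way round, I'd be probing an assembled protein, and whatever faces inward can't be bound. I'm reminded of ADAM10, a protease that remains active on dying cells while one antibody loses sight of it, probably because its site is pressed against the membrane.

My obstruction would be the neighbouring subunits. The bait may have caught free ones in lysate, so I could conclude only that it doesn't detectably bind the trimer. A homodimeric hit can fail both orientations yet bind as a monomer, apparently at the interface. For a trimer, that's only my suspicion.

To check, I'll couple sparsely, aiming for single tethers, and try 10 mM glycine for 30–60 seconds, from pH 3 toward 2. A dimer's immobilized signal should halve, so mine should fall to a third. Then I'll reinject bait, with unrelated proteins as controls. I'll drop the hit only if that mass loss occurs and the bait still doesn't bind.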